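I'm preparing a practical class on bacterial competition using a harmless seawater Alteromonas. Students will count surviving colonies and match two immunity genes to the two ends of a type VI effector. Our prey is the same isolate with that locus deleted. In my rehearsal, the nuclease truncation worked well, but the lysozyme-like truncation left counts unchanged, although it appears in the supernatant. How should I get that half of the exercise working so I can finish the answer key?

The natural first move is to add more attackers or incubate longer. That may achieve nothing, because a producer's species can resist a properly delivered domain even after its immunity gene is gone. With no killing, the matching gene looks useless too. This is documented for very few effectors, so test it by changing prey.

Express the lysozyme-like domain in laboratory E. coli with a periplasmic signal peptide, alongside a control with only the secretion domain. If it is toxic, use E. coli for competitions.

Before doing so, identify and delete the attacker's antibacterial effectors, sparing immunity and structural genes. Otherwise they will kill E. coli whichever candidate it carries. Check that Hcp is still secreted and that killing falls to the level of a secretion mutant.

Reintroduce each truncation, the whole effector or empty vector. Test both species with no candidate, each one and both, starting at four attackers per prey for four hours on agar. Your key should pair each truncation with the sole gene that blocks it. If neither species dies, try other prey or conditions before declaring the domain inactive.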